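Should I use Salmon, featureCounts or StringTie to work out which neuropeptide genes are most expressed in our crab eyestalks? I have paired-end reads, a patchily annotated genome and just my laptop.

Use Salmon, which runs comfortably on a laptop and gives TPM directly. It only measures transcripts in its reference, though, so fill the annotation gaps first. featureCounts would miss unannotated genes too, while StringTie is useful here for finding them.

1. Trim the reads with fastp, then align with HISAT2 using --dta. If indexing the genome exhausts your memory, do this on a free Galaxy server.
2. Run StringTie on each sample with the annotation as a guide, merge the results, and extract transcripts with gffread.
3. Search those transcripts with tblastn using known crab neuropeptide precursors, including CHH, MIH, PDH and RPCH. Check the hits for complete coding sequences and signal peptides.
4. Index the whole transcript set, then run salmon quant with -l A and --gcBias. Skip whole-genome decoys if memory is tight.
5. Sum TPM by gene with tximport and take each neuropeptide's mean across samples.
6. Rank on coding sequence coverage, since reads piled in a long 3′ UTR can inflate a short precursor's TPM. Average samtools depth -a -s over each coding sequence in the HISAT2 alignments, scale by library size, and average across samples. View the leaders in IGV, along with any gene where the two rankings disagree.

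If expected precursors are missing or the genome is badly fragmented, assemble the reads with Trinity on Galaxy and use that as the reference for Salmon and the alignments instead.

Inspect the CHH family by hand, since similar paralogues and splice forms are easily merged or mislabelled. CHH should be prominent in whole eyestalk ganglia, so its absence would point first to a gap in your reference.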